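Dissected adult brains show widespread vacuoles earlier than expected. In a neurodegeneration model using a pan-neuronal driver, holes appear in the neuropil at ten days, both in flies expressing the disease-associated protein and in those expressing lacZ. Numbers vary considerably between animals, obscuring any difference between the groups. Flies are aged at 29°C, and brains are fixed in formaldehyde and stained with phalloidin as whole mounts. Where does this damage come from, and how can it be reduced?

My first suspect is a preparation artefact, with ageing at 29°C and genetic background possibly adding real vacuoles. Widespread holes in ten-day-old controls are unusual.

- Dissection and processing can tear or distort neuropil. Dissect in cold buffer, fix within ten minutes in fresh 4% formaldehyde for about 30 minutes, never let brains dry, and mount with spacers. Prefixing whole flies also helps.
- Normal structures or poor staining can mimic holes. Tracheae and cell bodies look dark with phalloidin, so add DAPI and follow each gap through the stack. Vacuoles are rounded, closed and lack nuclei. If the centre is dim, stain overnight with 0.3 to 0.5% Triton.
- Heat accelerates ageing and increases GAL4-driven expression, and lacZ is not necessarily harmless. Try 25°C, sampling at 10, 20 and 30 days.
- The shared driver stock may cause degeneration. Backcross it for five or six generations, or change drivers.

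To separate these, process two-day-old and ten-day-old lacZ, driver-only and wild-type flies together, aged at both temperatures. Holes in young wild types implicate technique, holes across genotypes only after ageing at 29°C implicate heat, and holes confined to driver carriers implicate GAL4 or its background.

Score vacuole area blind in about 15 brains per group, using one sex. If doubt remains, paraffin sections of intact heads avoid dissection damage.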